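Dear colleague,

A stock that everyone uses has peculiarities that nobody chose, and they are easily credited to whatever we are testing.

The bacterium Bacillus subtilis WB800, used to make proteins, has old cloning vector DNA in its chromosome. A PCR test for a newly introduced plasmid's backbone can therefore come up positive in cells that never received it.

The yeast Pichia pastoris X-33 is sold as wild type, yet makes histidine poorly. In medium without that amino acid it grows slowly, and its top speed is underestimated. One stock flatters the result and the other depresses it, both unnoticed.

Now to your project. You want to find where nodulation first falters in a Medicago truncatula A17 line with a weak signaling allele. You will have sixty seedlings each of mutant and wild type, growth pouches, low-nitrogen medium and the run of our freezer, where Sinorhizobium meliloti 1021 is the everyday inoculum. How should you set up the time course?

Your inherited stock is the bacterium. Like the yeast, it can supply a shortfall that you would blame on something else. Strain 1021 happens to be a mediocre partner for A17, and can make a weak allele seem to fail earlier and more severely. You might report a gene for starting nodules and miss its role in maturing them.

Here, however, checking the unaltered control won't warn you, because wild-type plants can keep normal time with 1021. The mechanism is unknown and the evidence narrow, so test your own mutant.

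Inoculate both genotypes in parallel with 1021 and the highly compatible S. medicae WSM419, at equal density. Use marked bacteria to score infection threads around day 3, then count primordia, white nodules and pink nodules separately around days 4, 10 and 18. Compare mutant with wild type within each strain. Assign to the allele the defects found with both, and report those that change as strain-dependent.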